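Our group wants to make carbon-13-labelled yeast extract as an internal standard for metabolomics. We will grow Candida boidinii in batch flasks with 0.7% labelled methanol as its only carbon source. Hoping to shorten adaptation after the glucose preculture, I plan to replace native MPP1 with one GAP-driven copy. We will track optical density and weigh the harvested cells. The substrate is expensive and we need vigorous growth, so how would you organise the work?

Keep native MPP1 for the labelling run, because the strain you propose will not grow on methanol. Strong as GAP is reputed to be, one copy makes too little activator there, and transcripts for alcohol oxidase and dihydroxyacetone synthase drop. Your glucose preculture could look perfectly healthy and give you no warning.

Adding copies helps only partway in this species. Three GAP-driven copies still produce less activator transcript than the induced native gene, and the cells grow slowly, possibly held back by the formaldehyde that persists in such cultures. Two copies of the corresponding MIT1 construct restore growth in Komagataella phaffii, but that recipe does not carry over to your yeast.

If you have another reason to want constitutive expression, evaluate it with unlabelled methanol first.

1. Build a strain with three GAP-driven copies, and confirm the number in two or three independent clones.

2. Preculture them alongside the unmodified parent. Wash away the glucose so that it cannot support misleading early growth.

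3. Inoculate at equal density into your production medium, with 0.7% methanol as the sole carbon source. Follow optical density for several days. This direct comparison with the parent is the essential test.

4. Weigh the dried cells at your intended harvest time, since biomass is your product.

5. If the clones trail the parent, as you should expect with three copies, add another and repeat. If the gap remains, drop the GAP design.

Do not try to speed up the parent with a second native-promoter copy, which lowers target transcripts and slightly slows growth. The single native copy also keeps the normal response to methanol concentration, which additional GAP-driven copies fail to restore.

Since your aim is plenty of labelled biomass, set the harvest time with an unlabelled culture of the parent, then give the labelled methanol to that same strain.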